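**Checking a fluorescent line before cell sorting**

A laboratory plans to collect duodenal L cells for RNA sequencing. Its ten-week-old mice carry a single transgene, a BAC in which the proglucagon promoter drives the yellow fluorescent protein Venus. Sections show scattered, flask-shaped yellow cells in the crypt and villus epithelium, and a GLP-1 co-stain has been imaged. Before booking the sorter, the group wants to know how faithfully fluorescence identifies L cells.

A conventional colocalisation count answers this question. Select fields without regard to their brightness, set thresholds using transgene-negative tissue and a control lacking primary antibody, and record each cell as positive for Venus, GLP-1 or both. For each animal, coverage is the double-positive count divided by all GLP-1 cells. Specificity is that count divided by all Venus cells. If both are high, sort live, single fluorescent cells and confirm that proglucagon RNA is enriched.

More is required when a proglucagon BAC drives Cre. A permanent reporter then also marks hormone-negative mesenchyme that appears in villus cores postnatally, and validation needs vimentin and α-smooth muscle actin alongside GLP-1, with a separate count of the lamina propria.

Here the promoter makes Venus directly. The signal reflects current expression, and direct reporting does not mark that mesenchymal population. There is no recombinase to leave a lasting label or delete a gene elsewhere. The group can therefore proceed on the strength of the ordinary count, without adding a stromal panel.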